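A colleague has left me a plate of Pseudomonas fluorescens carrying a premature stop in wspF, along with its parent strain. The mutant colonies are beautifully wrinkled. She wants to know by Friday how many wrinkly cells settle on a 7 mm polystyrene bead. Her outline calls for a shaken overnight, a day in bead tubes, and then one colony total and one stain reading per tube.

One total will not give her that number. The streak looks pure, but overproducing matrix is a burden, and smooth descendants can become common in just these two days. Suppressor mutations spreading in the overnight are the likely reason. I cannot count on the bead to filter them out.

I should be ready for roughly one colony in three to be smooth, which would make the total about one and a half times the wrinkly count. That expectation rests on little evidence and may not fit our allele. The essential change is therefore to score colony types both going in and coming out.

On Monday I will pick four separate wrinkly colonies straight into their overnights, without any further passage.

On Tuesday I will break up the aggregates so that I do not pipette mainly free-swimming cells. I will begin with 10 seconds of sonication at 30% amplitude and adjust according to clumps and survival. I will plate every inoculum, then dilute it 1:100 into a tube holding two beads, to shake at 28°C for 24 hours.

On Wednesday one bead gets vortexed and plated in dilutions, with the parent plated alongside as a reference. I will inspect the suspension, because a wrinkly clump makes just one colony and exaggerates the smooth share. The second bead gets 15 minutes in 0.1% crystal violet, three washes, elution in 95% ethanol and a reading at 590 nm.

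On Friday I will tally the types separately and multiply each tally by dilution factor × recovery volume / plated volume. She will get total and wrinkly colony-forming units per bead, plus smooth / total before and after, for each culture. Those two fractions show when the smooth cells accumulated. I will restreak a few to check heritability, and explain that both the stain and the wrinkly count describe whatever mixture was on the bead.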